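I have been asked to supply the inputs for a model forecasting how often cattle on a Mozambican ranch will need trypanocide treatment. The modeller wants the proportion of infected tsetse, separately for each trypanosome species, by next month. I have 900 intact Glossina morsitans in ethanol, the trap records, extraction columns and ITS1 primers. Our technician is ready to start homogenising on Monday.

If we homogenise whole flies, I will feed old blood meals into the model as infections and overstate treatment needs. Ingested trypanosome DNA reportedly lingers up to eight days in abdomens but leaves heads within 24 hours. I will have only heads with proboscises extracted. Those cover T. vivax, T. congolense, Sodalis and even T. brucei, which turns up far more often than its life cycle would make me expect. The timings are provisional, so I will check some matching abdomens. I must also tell the modeller that positive does not necessarily mean infectious.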